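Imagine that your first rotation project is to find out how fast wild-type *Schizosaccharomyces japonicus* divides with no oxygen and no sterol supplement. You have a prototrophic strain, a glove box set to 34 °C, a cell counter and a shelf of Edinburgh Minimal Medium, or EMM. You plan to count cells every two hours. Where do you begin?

Begin by testing the medium. This yeast does grow under oxygen-free, sterol-free conditions, reaching about its aerobic pace in EMM at 37 °C in some labs. In others, anaerobic EMM fails, and we don't know why. Flat counts could fool you.

So preculture anaerobically in EMM at your temperature, passage, and see whether growth continues while an *S. pombe* control stops. If so, keep EMM. If only anaerobic EMM fails, take yeast extract with supplements, or buffered, supplemented yeast nitrogen base, confirm growth, and do your counting there.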